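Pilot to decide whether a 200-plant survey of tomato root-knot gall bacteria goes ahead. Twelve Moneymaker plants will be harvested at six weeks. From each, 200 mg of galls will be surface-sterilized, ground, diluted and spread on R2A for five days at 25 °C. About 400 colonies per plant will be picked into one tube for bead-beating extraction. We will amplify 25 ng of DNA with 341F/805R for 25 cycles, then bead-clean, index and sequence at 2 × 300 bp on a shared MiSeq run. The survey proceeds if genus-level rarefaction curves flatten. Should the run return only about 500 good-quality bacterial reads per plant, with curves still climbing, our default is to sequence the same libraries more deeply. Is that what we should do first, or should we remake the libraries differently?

Only 500 bacterial reads from a gall sample makes me think first of host DNA, because 341F/805R can amplify tomato plastid and mitochondrial sequences. If those dominated, remaking the libraries with blockers could beat buying more reads. But this DNA comes from picked colonies. Dilution, plating and picking leave nearly all the plant and nematode material behind, so blockers would have almost nothing to block.

Could the other treatments spoil the libraries? Residual sterilant could kill bacteria, and R2A favours some genera, but both affect which colonies grow, and remaking libraries would change neither. Agar carried over during picking can inhibit PCR, but extraction should remove most of it, and 25 ng of bacterial DNA is ample for 25 cycles. Primer dimers can steal reads, though abundant template and bead cleaning make that unlikely. The amplicon is typically about 465 bp, leaving roughly 135 bp of overlap before trimming, so I have no particular reason to expect merging to fail.

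Would climbing curves themselves suggest something wrong? With 400 colonies, 500 reads is only 1.25 reads per colony. Even if all contributed equally, a genus represented by one colony would be missed about 29% of the time. Unequal colony size, lysis and 16S copy number would make some harder still to find. Climbing curves are therefore unsurprising, and since the pool holds a finite set of isolates, more reads should flatten them. That plateau will describe the picked colonies, rather than everything living in the galls.

The likeliest explanation for the low count is a small share of a shared run, and I see nothing that a different preparation would fix. I am fairly confident the default is right, and I would sequence the same libraries more deeply first, aiming for around 20,000 reads per plant.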